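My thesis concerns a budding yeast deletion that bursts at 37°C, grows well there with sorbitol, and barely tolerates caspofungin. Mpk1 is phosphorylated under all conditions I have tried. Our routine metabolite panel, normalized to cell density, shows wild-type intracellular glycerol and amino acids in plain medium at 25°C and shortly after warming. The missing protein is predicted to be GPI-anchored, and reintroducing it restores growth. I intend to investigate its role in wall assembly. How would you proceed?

A yeast wall comes under stress when it is defective or when the pressure behind it is too great. The second possibility matters in mutants that overproduce or retain glycerol, where levels typically stand severalfold above normal. Your panel shows normal internal glycerol both before and after warming, so that cause is absent and you can follow the usual wall interpretation.

Start by locating the protein. Place a fluorescent tag just after its signal peptide, because a tag at the C terminus would interfere with GPI anchoring or be removed. Confirm that the tagged version complements, then look for it at the cell surface and at sites of bud growth.

Next, compare glucan, chitin and mannan in the deletion, wild type and restored strain, harvested at the same growth stage. Separate alkali-soluble from alkali-insoluble glucan to look for altered cross-linking, and examine the wall layers by electron microscopy. Changes that disappear on complementation will help narrow down the affected step, although some may reflect repair driven by Mpk1.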